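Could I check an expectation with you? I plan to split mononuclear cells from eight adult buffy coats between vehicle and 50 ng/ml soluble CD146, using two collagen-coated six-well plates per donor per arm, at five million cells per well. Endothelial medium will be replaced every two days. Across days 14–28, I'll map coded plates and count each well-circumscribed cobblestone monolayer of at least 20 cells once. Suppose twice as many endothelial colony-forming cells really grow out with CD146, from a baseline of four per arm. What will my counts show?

The counts will track outgrowth provided each scored patch is endothelial and represents one founder. Leukocytes will certainly persist in these cultures, but monocyte-derived cells generally form scattered or spindle-shaped clusters rather than expanding cobblestone sheets. To pull a twofold effect down to 1.5-fold, you would need four false colonies per arm, as many as your true baseline. That is unlikely with your criteria, and staining representative colonies for CD144 and CD45 would confirm identity.

Merging could hide colonies, while cells dislodged during feeding could seed extra ones. However, you have only four to eight colonies across twelve wells, roughly 115 cm². Most positive wells will contain just one, and mapping should distinguish neighbours before they meet. These cells also adhere firmly, so satellites should be occasional, and they would have to favour one arm to distort the ratio much.

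Your counts should therefore show approximately the real doubling: about four colonies per donor with vehicle and eight with CD146, or roughly 32 versus 64 overall. Individual donors will scatter, with perhaps a tie or reversal, and counting noise alone could put the pooled ratio anywhere from roughly 1.3 to 3, but twofold is the right expectation.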